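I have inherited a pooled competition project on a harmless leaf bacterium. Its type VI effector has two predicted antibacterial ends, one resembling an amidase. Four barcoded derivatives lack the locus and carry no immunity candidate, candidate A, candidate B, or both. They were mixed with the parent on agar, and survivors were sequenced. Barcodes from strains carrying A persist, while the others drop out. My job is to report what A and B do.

I could call B dispensable, but every barcode belongs to the producer's species. If that species tolerates the amidase without immunity, a working pair would give exactly this pattern. Deeper sequencing, secretion checks and catalytic mutants would not expose it. Few examples of such resistance are known, so I need to test for it.

I will build a matching pool in laboratory E. coli, first checking that each domain harms it when expressed, with the amidase exported to the periplasm.

The parent will not do as attacker, since its other effectors could kill all four new strains alike. I will identify and delete its antibacterial effectors, including this one, while retaining immunity and structural genes. It must still secrete Hcp yet kill no more than a secretion-deficient control.

Then I will add back an empty vector, the full effector, or each truncation, verify secretion, and challenge both pools separately, comparing survival within species. If only B protects E. coli from the amidase truncation, I have the second pair. Surviving the full effector should then require both genes, provided both ends act on E. coli.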